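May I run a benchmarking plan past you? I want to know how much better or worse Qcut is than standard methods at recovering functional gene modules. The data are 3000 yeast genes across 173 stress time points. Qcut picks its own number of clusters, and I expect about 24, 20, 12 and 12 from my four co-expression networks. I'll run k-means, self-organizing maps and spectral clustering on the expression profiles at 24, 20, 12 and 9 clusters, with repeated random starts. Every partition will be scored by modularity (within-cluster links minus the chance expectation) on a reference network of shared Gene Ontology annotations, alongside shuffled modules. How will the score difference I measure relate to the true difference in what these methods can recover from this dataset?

It should be a fair estimate of the difference in recovering GO-defined modules at these cluster numbers, with no obvious tilt towards Qcut.

My first thought was that Qcut optimises modularity, which is also your score. But it does so on co-expression links, while you score on annotations that none of the methods sees. Cluster number affects modularity too, but you've matched it, provided you compare both 12-cluster Qcut results with the 12-cluster baselines. Repeated starts guard against unlucky runs, and shuffling shows the chance level. Incomplete annotation limits every method, so I'd trust the ranking more than the absolute scores, and report each gap alongside the spread across starts.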